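A weak signal from transfer RNA, captured on beads and digested there in a tiny volume, seems to call for more beads. Yet once there are enough to hold the capture probe, extra beads can sharply reduce the signal, possibly by hindering digestion.

Chemists tagging ketones in natural organic matter can be misled too. Labelling is best at a middling reagent dose, and for unknown reasons a large excess works almost as badly as a shortage. In both cases, generosity carries a process past its peak.

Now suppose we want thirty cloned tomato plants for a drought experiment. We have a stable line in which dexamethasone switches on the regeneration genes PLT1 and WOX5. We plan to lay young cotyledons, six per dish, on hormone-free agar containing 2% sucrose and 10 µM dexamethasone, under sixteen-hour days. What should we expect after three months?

Notice that the stimulus is supplied everywhere, all the time, with nothing gentler for comparison. A process driven that hard may start abundantly and finish poorly. Here dexamethasone is the generous ingredient, and rooted plants are the yield.

Analogy only raises the doubt, but in these lines the outcome is known. Globular structures cover the explants within four weeks and then arrest, perhaps through competition or excessive transgene expression. Our drought experiment would have no plants.

So leave the inducer out of the agar. Soak alginate beads in medium with 10 µM dexamethasone, and set one on each cotyledon's upper surface. You will get fewer embryos, but these can become whole plants. Pick them at the cotyledonary stage, grow them without inducer, and allow about eleven weeks from induction to shoots.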